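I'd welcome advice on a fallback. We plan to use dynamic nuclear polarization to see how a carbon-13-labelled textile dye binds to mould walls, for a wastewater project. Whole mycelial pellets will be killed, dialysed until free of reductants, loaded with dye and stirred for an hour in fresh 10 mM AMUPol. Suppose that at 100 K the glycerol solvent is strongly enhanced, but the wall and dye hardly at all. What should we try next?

Most people would suspect that the radical had been destroyed, but strongly enhanced solvent would show that it was still working.

What strikes me is that the exposed component would respond while the embedded ones would not. That pattern tends to arise when a probe stops at the edge of a dense material, leaving everything within underreported. In kidney sections, antibodies carrying gold particles can find a cell-surface protein yet almost miss one buried in matrix, probably because they can't get far into the mesh.

Your glycerol corresponds to the surface protein, and your wall polymers and bound dye to the buried one. The radical probably isn't getting near them, and you could mistake undetectable dye-wall cross peaks for a lack of close contact.

Try grinding the mycelium in the radical solution. Longer stirring can leave you with no enhancement at all, whereas grinding gives roughly 30-fold, though that figure rests on one fungus. Use 50 µL of your AMUPol in d8-glycerol/D2O/H2O (60:30:10) per 5 mg of moist pellets, and keep going for a full 10–15 minutes. Since binding is your subject, compare conventional spectra before and after for structural changes. Then check the wall's anomeric peaks at 99–105 ppm, aiming for an on/off ratio near 30 and buildup in 3–5 seconds before you search for dye contacts.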